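A reagent held back by a dense covering underreports whatever lies beyond it. In magnetic resonance of fungal walls, a dissolved signal enhancer can fail however long the sample soaks, probably because it cannot get among the packed polymers. Grinding the fungus in the solution makes it effective.

In fish retinas, remnants of the eye's jelly leave underlying cells too faint to count, probably depressing estimates of visual sharpness. Counting more sites cannot recover unstained cells. In neither case does extra effort substitute for access.

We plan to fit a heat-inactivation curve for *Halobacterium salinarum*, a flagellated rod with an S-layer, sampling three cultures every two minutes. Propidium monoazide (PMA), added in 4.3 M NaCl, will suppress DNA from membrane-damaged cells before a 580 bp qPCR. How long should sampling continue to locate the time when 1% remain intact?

The schedule presumes that dye can reach covered DNA. Like the wall and the jelly, the protein S-layer appears to get in the way, and high salt independently weakens PMA. Even complete killing reads as roughly 3% intact. The curve will therefore flatten above 1% however long sampling continues, and a fitted death rate will be too slow.

Lower this floor first, by a method gentler than grinding. Resuspend each sample in 2 M NaCl, 25 mM KCl and 15% sucrose, in which live cells can shed their S-layer and keep their signal. Add 5 mM EDTA for 10 minutes, then 50 µM PMA, with 10 minutes of darkness and about 40 of blue light on ice. Suppression exceeds 10 cycles only with both EDTA and the long amplicon, falling to about 6 without EDTA or 3 at 100 bp. Verify this with live and killed controls, then run a pilot curve and place sampling times on either side of its 1% crossing.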